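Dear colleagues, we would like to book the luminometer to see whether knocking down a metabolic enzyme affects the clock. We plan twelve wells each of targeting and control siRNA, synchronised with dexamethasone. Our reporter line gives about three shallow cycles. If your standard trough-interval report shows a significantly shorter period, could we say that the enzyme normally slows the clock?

Thank you for the details. That claim would rest on a single way of scoring the data, and variation among samples says nothing about dependence on the scoring. Neuroscientists matching artificial network layers to auditory brain regions can get the same best layer in different listeners, then a different layer on switching metrics.

Trough timing is your metric. If knockdown reshapes the last cycle and brings the third trough forward two hours, you would see an hour's shortening and might wrongly assign the enzyme a timekeeping role.

Rhythms this weak can yield significant effects in opposite directions under different estimators, probably because of such reshaping. Please book 108 hours. For hours 24 to 96, we will supply separate comparisons by damped cosine fit, peaks, troughs, rising crossings and falling crossings, with Bonferroni-corrected permutation tests. Claim shortening if the directions agree. Should significant results conflict, write that no consistent period change could be established.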